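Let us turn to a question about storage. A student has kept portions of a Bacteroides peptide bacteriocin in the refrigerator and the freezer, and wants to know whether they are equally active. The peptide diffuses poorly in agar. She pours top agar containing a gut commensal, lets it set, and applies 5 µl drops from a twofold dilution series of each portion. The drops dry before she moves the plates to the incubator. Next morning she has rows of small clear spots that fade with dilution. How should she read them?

With a peptide like this, begin by asking whether any liquid flowed over it. When molten agar is poured across a place where a producer grew, material lying on the surface can apparently be carried along. Clearing may then turn up in streaks and distant patches, and its position no longer tells you where it came from.

Now look at the order of her steps. Her top agar was solid before the peptide arrived, and the drops dried where she put them. There was no flow to move anything. Each spot belongs to the drop placed there, and she can read an ordinary endpoint titration.

First, she checks that the lawn has grown evenly between the drops.

Second, she checks a drop of solvent alone, because even mild acid can inhibit growth. If she left that control out, she repeats the assay with it included.

Third, she fixes one definition of inhibition, such as complete clearing under the drop, and applies it to both portions.

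Fourth, she follows each row from strongest to weakest and records the last dilution that meets her definition. If every drop clears, she needs a longer series.

Fifth, she takes the reciprocal of that dilution as the titer. For arbitrary units per milliliter, she divides the titer by the drop volume, 0.005 ml, which is the same as multiplying by 200.

Finally, she divides the refrigerated titer by the frozen titer to estimate relative activity, and repeats the measurement with independent dilution series. A difference of one twofold step is at the limit of what this assay resolves, so she should not make much of it on a single plate.

She has no reason to give every drop its own dish or to vary the pouring direction. Those small spots can be read exactly where they lie.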